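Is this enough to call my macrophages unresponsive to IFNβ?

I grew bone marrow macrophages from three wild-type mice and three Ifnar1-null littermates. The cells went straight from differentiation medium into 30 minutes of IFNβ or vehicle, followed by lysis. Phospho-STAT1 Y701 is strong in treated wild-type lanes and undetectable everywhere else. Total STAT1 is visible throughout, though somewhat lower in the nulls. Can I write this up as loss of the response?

Yes, you can. The setting in which this readout can mislead is transient expression of STAT1 from a plasmid. Surplus STAT1 sometimes gets phosphorylated on Y701 even without the receptor, which hides defects. It happens in some hands and not others, with no known explanation, so those experiments need their own untreated and knockout checks.

Your macrophages went directly from differentiation to treatment, which means all their STAT1 is their own. That concern does not apply, and your pattern is the expected one.

Measure the bands on an unsaturated exposure, divide phospho-Y701 by total STAT1 for each lane, and plot one point per mouse for each condition. Report the empty lanes as below detection, and skip fold induction because you have no measurable denominator. Show total STAT1 and a loading control in the figure too. Somewhat lower STAT1 is common in Ifnar1-null cells, since tonic interferon signaling helps maintain its expression.

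You can then state that IFNβ induced detectable STAT1 phosphorylation only in macrophages that had IFNAR1.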